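Methods that copy or capture mixtures recover some sequences poorly. In bacteria of extreme GC content, assemblies founded on short reads can lack entire gene clusters despite deep coverage, possibly through library bias or collapsed repeats. Present genes then look absent.

Likewise, PCR mapping of plant transposons may recover one end of an insertion abundantly and the other hardly at all, probably owing to neighbouring sequence. In neither case does the output mirror the input.

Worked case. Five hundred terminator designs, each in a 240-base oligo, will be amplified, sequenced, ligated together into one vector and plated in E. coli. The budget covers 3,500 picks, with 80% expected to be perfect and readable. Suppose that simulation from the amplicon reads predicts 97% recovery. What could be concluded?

The measurement precedes a capture step, so it cannot reveal that step's losses. Designs correspond to the clusters or insertion ends, and cloning to their uneven recovery. An evenly represented design has over a 99% chance of being found. Depleted a hundredfold, it has about 5%, and tripling the picks gives only 15%. The budget could thus be wrongly judged sufficient.

We can conclude only that 97% is the best case. Cloning can skew balanced, equal-length pools severely, by an unknown mechanism, and sparse evidence suggests overshoots of 10 to 45 percentage points. Before committing, scrape far more than 3,500 colonies and sequence their plasmids with minimal amplification. Recalculate from those frequencies, including undetected designs as zeros. Pick from sister plates, and order any designs beyond practical reach as a smaller pool.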